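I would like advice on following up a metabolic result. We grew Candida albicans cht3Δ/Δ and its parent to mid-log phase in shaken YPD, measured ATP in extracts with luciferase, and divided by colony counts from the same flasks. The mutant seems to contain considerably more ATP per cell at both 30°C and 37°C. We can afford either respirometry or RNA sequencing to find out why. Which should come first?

You divided by colony counts from a chitinase mutant grown in YPD broth, where it fails to separate at either temperature. One colony can therefore represent many cells. With m cells per particle, ATP per colony is about m times ATP per cell, which could explain your whole difference.

Postpone both purchases and repeat the assay under conditions that allow separation. Streak the two strains on Winge agar, made with 0.3% yeast extract, 0.2% glucose and 2% agar (w/v). After 24 hours at 30°C, restreak and allow another 14 hours at 30°C. Collect directly into PBS, wash, and promptly sample for ATP and plating, without any liquid subculture.

Normal separation there has only qualitative support, so estimate m yourself by dividing cell bodies by particles over a few hundred particles per strain. The values should agree.

Poor medium can itself change ATP. To test your original claim about YPD, also normalize broth extracts to cell bodies counted under the microscope. Fund a follow-up only if a difference remains per actual cell.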